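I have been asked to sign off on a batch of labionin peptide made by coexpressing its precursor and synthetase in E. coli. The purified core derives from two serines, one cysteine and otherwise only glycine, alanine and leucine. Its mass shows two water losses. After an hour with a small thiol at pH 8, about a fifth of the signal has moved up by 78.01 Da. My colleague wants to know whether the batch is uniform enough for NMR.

Most people would start by reading the adduct as leftover dehydroalanine (Dha), and so as unfinished labionin. Is there any reason for me to hesitate?

That reading can fail when a dehydrobutyrine (Dhb) sits inside the ring, directly after the central labionin residue. Ring formation can make that normally sluggish residue accept thiols despite the neighboring quaternary carbon, so a fully cyclized peptide still gets labeled. But Dhb comes from threonine, and this core has none. Both water losses belong to the serines, and complete labionin formation would consume both resulting double bonds. The ordinary reading holds.

I will therefore treat the labeled material as containing Dha and find out where it stalled. I will reduce a fresh aliquot with TCEP and add iodoacetamide. A gain of 57.02 Da would reveal uncyclized cysteine. If there is none, lanthionine plus Dha is the likely contaminant, which I can confirm by hydrolysis, derivatization and LC-MS. I will tell my colleague that the batch needs further purification before NMR.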